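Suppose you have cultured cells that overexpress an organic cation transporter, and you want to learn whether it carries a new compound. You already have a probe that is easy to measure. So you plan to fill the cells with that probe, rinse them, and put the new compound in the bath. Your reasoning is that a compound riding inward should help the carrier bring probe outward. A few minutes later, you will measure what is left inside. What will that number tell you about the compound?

It can tell you less than you hope, because a real substrate can make the probe leave more slowly. Put 10 µM sumatriptan outside OCT1-overexpressing HEK293 cells loaded with 1 µM dobutamine, and they keep about twice as much dobutamine. That dose is well below sumatriptan's uptake Km. The likely explanation is inhibited export through the transporter. An uptake inhibition assay won't warn you, since sumatriptan doesn't inhibit dobutamine uptake.

With other pairs or transporters, take this as a reason to measure the direction yourself. Follow the remaining probe with and without partner at zero, under a minute, and 2, 5 and 10 minutes, and divide treated by buffer. Above one means retention.

Next, load empty-vector and expressing cells to similar levels, and sample cells and buffer at zero and two minutes, again with and without partner. Slowing in both points to another route. Slowing only in expressing cells implicates the transporter, though perhaps just as the partner's way in.

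Accept faster, transporter-dependent release as trans-stimulation. For anything else, withhold your verdict until you have tested uptake of the compound itself.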